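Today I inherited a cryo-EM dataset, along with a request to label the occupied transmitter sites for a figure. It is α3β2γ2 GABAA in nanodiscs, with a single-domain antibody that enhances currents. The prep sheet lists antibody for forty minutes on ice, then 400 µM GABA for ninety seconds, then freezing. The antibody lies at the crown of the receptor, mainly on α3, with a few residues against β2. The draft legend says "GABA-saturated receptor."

Before I accept that legend, I need to think about the forty minutes without GABA. An enhancer stabilizes the bound shape whether or not transmitter is inside. Those few residues could tip β2 enough to close its loop C, leaving GABA no way in. Being far from the pocket does not clear the antibody.

My working guess is therefore that the touched β2 has a shut, unoccupied site and the other β2 has GABA. It is only a guess, since the precedent is slim and slowed entry is inferred.

I need a reconstruction with no symmetry imposed and a model stripped of inherited ligands. I will set the contour on GABA at the untouched subunit and keep it fixed for the second site, checking that both sets of side chains are equally defined. Tilt and lid position go in a separate table because they cannot tell me what is inside.

I will also request GABA-first grids. If they restore a missing ligand, exclusion becomes plausible. Otherwise I must consider resolution, competition or negative cooperativity. Meanwhile, I will label only sites with visible GABA and put the mixing order in the legend.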